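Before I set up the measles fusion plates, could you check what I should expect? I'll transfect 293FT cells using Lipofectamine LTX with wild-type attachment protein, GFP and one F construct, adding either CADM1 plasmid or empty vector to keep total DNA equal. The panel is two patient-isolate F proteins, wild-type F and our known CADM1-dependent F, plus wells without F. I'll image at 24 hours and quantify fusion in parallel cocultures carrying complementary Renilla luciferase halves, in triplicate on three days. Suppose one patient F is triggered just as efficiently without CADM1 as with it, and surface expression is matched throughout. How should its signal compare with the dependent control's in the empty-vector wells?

Measles F normally fires when the attachment protein engages a receptor, and the luciferase halves only give light once neighbouring cells share cytoplasm. Wild-type attachment protein uses SLAM or nectin-4, which 293FT cells essentially lack, and it makes poor use of their CD46. So the empty-vector wells should offer very little ordinary triggering.

Could endogenous CADM1 switch on your dependent control anyway? It would have to supply enough activity to make the added plasmid redundant, and that F's known dependence argues against it. With surface expression matched and total DNA equal, the comparison is a fair one.

So, given that the patient F fuses well with CADM1, its empty-vector signal should be clearly higher than the dependent control's, and about equal to its own signal with CADM1. The dependent control should sit near the wild-type F and no-F wells, rising only when you add CADM1. At 24 hours, expect green syncytia in the patient F's empty-vector wells and mostly single green cells in the control's.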